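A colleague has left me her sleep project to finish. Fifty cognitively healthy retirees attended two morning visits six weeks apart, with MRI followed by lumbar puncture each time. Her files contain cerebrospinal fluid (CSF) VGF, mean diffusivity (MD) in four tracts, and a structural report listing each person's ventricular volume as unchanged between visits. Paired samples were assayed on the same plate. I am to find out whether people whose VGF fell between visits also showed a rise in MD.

The first thing most analysts would try is regressing change in MD on change in VGF. I want to think through whether that is enough.

Pairing a CSF concentration with diffusivity becomes risky when the observations being compared differ in ventricular size. More ventricular fluid may dilute the protein and contribute fast-diffusing signal to nearby white matter voxels, creating an inverse relationship. If I were comparing these retirees at a single visit, or following them through years of atrophy, I would refit with head-size-adjusted ventricular volume.

My comparison is within each person, however, and the structural report shows that their ventricles did not change. Someone with large ventricles had equally large ones at both visits. Their fixed contribution drops out of the comparison, and there has been no enlargement to push VGF down and MD up. The usual change analysis will do.

First, I will check both scans for motion and align them to a within-person template, so that the tract masks cover the same tissue. I will also review the assay controls and retain people with usable data from both visits.

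Second, I will subtract the first visit from the second for each tract's MD and for log VGF, which expresses the protein change in proportional terms.

Third, I will fit change in MD ~ change in log VGF + age + sex for each tract, and look at the residuals and any influential points.

Finally, I will report all four slopes with confidence intervals and correct for the four tests. Six weeks may produce little change relative to measurement noise, so wide intervals would leave the question open. A clear negative slope would mean that falling VGF accompanied rising diffusivity, and I will report it that way without claiming that one caused the other.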